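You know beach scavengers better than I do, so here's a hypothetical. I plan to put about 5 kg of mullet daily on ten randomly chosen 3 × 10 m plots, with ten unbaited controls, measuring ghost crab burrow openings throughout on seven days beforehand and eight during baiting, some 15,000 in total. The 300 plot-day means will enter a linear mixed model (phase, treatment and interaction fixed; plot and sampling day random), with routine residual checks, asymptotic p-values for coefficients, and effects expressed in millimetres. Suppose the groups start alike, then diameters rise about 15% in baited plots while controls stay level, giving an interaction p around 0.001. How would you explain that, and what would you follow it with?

Most likely, larger ghost crabs are moving in and burrowing beside the food. Burrow width tracks body size, eight days is too short for that much growth, and level controls argue against tides or weather. Could the asymptotic p-value be flattering you? A little, but 0.001 means roughly 3.3 standard errors, and even allowing only 18 degrees of freedom for your twenty plots, that gives about 0.004. So I'd believe the effect.

Next I'd look at burrow counts by size class, to see whether big crabs were added or small ones displaced. Then I'd mark crabs to trace where they come from, and keep measuring after baiting stops to see how quickly diameters return.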